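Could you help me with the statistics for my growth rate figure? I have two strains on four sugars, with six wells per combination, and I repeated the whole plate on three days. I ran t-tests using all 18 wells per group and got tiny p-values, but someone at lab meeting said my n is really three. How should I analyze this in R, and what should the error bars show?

Your colleague is right: n is three, assuming each day started from fresh cultures. The six wells are technical replicates, and counting them as independent makes the p-values too small. Here is how I would analyze it.

1. Average the wells for each strain, sugar and day, leaving 24 values. With one growth rate per row in `d`, run:

   ```r
   d$day <- factor(d$day)
   m <- aggregate(rate ~ strain + sugar + day, d, mean)
   ```

2. Fit one model with day as a block, which removes shifts affecting the whole plate. Taking logs makes the comparisons proportional, and the interaction tests whether the strain difference depends on the sugar.

   ```r
   fit <- lm(log(rate) ~ day + strain * sugar, data = m)
   anova(fit)
   plot(fit, which = 1)
   ```

   Look for roughly even scatter in the residuals. Report any combination that did not grow as no growth and leave it out of the model.

3. Compare the strains on each sugar, correcting for the four tests.

   ```r
   library(emmeans)
   e <- emmeans(fit, ~ strain | sugar, type = "response")
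   summary(pairs(e), by = NULL, adjust = "holm", infer = TRUE)
   ```

   This gives growth rate ratios with adjusted confidence intervals and p-values.

In the figure, show the three daily means as points, with a different symbol for each day, plus their mean and standard deviation. The legend could read, "Mean ± SD of three independent experiments, each averaging six wells."

If the scatter differs greatly among sugars, use t-tests on the daily means, paired by day and Holm corrected, though these have less power. A wide interval spanning a ratio of one means the result is inconclusive. To resolve smaller differences next time, plan five or six days with three wells each, since extra days help much more than extra wells.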